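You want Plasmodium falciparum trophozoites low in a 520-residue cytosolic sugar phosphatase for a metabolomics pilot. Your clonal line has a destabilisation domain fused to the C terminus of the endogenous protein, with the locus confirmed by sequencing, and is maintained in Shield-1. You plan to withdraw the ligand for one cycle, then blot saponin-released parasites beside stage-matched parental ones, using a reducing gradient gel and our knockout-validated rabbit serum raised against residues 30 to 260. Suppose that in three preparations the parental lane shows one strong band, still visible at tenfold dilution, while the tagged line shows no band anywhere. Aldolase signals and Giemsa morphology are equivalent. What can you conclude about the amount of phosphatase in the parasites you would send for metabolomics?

The parental band survives a tenfold dilution, so the blot can detect about a tenth of the normal amount. The tagged line falls below that in three preparations. The question is whether abundant phosphatase could have been present and still escaped detection.

The tag changes the protein's size and could interfere with a nearby epitope. Your serum, though, recognises residues 30 to 260, far from the junction, and the protein is denatured and reduced, so masking is implausible. A fusion roughly 12 kDa larger should resolve and transfer much like the original. If the tag were clipped off, the remaining enzyme would still react, and you see no band anywhere. Knockout validation makes the identity of the parental band secure.

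Saponin can damage parasite membranes as well as opening the red cell, letting soluble proteins escape. But aldolase is also cytosolic and is retained equally, and the parental phosphatase survives the same treatment. The washes allow some time for proteolysis, yet an abundant fusion would have to vanish during each harvest without leaving a detectable fragment. Degradation during the preceding cycle without ligand is much more likely. An unfolded tag might promote aggregation, but SDS sample buffer should recover most such material. Matched stages and equivalent morphology also argue against the signal being lost through delayed development or death.

Shield-1 does not necessarily restore a fusion to its normal abundance, so this line may be low even while maintained on it. Without a lane from ligand-treated parasites, you cannot say that withdrawal caused the loss. That would matter if you treated those parasites as a normal-abundance control, but it does not alter how much protein remains after withdrawal.

I would conclude, with good confidence, that these trophozoites contain less than roughly a tenth of the parental amount of phosphatase, and send parasites prepared on the same schedule alongside stage-matched parental ones. Describe the protein as below that detection limit, since a few percent could remain and still carry meaningful flux. For a pilot needing parasites low in the enzyme, your evidence is sufficient.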